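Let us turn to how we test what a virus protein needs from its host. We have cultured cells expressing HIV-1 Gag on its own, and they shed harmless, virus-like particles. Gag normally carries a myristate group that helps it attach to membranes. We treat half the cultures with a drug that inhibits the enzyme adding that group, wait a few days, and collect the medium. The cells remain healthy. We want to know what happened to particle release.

Most people would run a p24 ELISA and expect a drop. Yet in macrophage-like cells the signal can rise, perhaps threefold, while particles become undetectable. The likely reason is that unassembled Gag exits in soluble form, and the antibodies count it anyway. So split the cleared medium. Assay one portion for total p24, spin the other through 20% sucrose at around 120,000 g for an hour at 4°C, and blot equal pellet proportions against vehicle. The pellet reports particles. Evidence for the rise is narrow, so measure both in your own cells.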